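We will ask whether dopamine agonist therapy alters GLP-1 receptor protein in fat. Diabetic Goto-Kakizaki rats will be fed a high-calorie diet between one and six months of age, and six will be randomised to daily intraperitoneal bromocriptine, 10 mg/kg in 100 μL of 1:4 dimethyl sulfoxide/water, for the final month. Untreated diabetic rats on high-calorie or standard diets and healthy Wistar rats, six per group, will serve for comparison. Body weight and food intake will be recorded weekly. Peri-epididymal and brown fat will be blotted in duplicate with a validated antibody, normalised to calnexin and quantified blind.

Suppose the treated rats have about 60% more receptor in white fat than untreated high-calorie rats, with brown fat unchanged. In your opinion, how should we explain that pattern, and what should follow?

The obvious reading is that bromocriptine raises GLP-1 receptor protein in white fat, with no detectable effect in brown fat. Randomisation, a validated antibody and blind quantification support this, provided the 60% difference stands clear of the scatter among six animals. A depot difference is reasonable, since the two tissues differ in innervation, cell composition and metabolic role.

What could undo it is that only the treated rats were injected. Peri-epididymal fat lies in the peritoneal cavity, whereas brown fat is usually taken from between the shoulder blades, so a local effect of the vehicle could in principle give this pattern. The exposure is small, however. Each injection contains 20 μL of dimethyl sulfoxide, roughly 0.05 mL/kg in a 400 g rat, which is far below doses associated with systemic toxicity. It arrives already diluted to 20%, mixes with peritoneal fluid and is quickly absorbed. To explain the result, that brief exposure or the daily needle would have to remodel the pad enough to raise this receptor by more than half relative to calnexin. That is possible, but much less likely than an effect of 10 mg/kg bromocriptine, a substantial dose with broad effects on prolactin, sympathetic tone and metabolism.

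The next step is to compare the treated rats with the Wistar and standard-diet groups, to see whether the rise restores a deficit or exceeds normal levels. The weight and intake records will indicate whether it accompanies reduced feeding. A follow-up with vehicle-injected controls, pair-fed if intake fell, should locate the receptor within the tissue and test whether responses to a GLP-1 agonist increase.

The straightforward reading is the best supported. Bromocriptine treatment most likely increases GLP-1 receptor protein in this white fat depot, either directly or through its effects on whole-body metabolism.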